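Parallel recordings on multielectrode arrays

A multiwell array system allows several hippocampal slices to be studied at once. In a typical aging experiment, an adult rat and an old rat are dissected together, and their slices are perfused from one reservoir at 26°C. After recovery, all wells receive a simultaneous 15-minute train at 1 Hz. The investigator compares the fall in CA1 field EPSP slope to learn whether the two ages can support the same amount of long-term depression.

Simultaneous stimulation equalizes the time since slicing, but not the tissue's readiness. The ability to express this depression builds over hours, and old slices acquire it later, so a run at four hours can show a large but temporary deficit. To measure capacity, trigger the train about 5–7 hours after dissection. Because this window has limited support, first stimulate fresh wells at staggered times and confirm that depression has stopped increasing at both ages. Keep early results separate, as it is unknown which period best mirrors the intact brain.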